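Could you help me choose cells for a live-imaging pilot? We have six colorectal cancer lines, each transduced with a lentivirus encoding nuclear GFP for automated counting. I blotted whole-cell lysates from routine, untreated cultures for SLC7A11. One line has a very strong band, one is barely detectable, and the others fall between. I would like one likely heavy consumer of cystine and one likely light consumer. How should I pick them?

You can pick from your blot. I would insist on matching by uptake if any line carried added SLC7A11, since that protein tends to transport less than its band suggests, probably through competition for SLC3A2. Your vector supplies nuclear GFP, so all the SLC7A11 comes from the cells' own genes, and its abundance is a reasonable rough guide to uptake.

Check that the bands are not saturated, divide each by its loading control, and use the top and bottom lines for the pilot. There is no overexpression shortfall to allow for.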